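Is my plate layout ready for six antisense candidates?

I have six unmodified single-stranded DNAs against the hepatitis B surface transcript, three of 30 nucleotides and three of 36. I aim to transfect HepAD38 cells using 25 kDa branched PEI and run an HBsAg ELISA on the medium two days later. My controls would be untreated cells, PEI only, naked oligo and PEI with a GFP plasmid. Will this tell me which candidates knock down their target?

Best answer: With that layout, all six could look active even if none is. Once branched PEI is complexed with unmodified DNA of 30–40 nucleotides, HBsAg in HepAD38 medium falls to roughly half with no targeting at all. The fall requires PEI and short DNA in combination. None of your four controls contains that combination, so all four will stay level and appear to confirm your hits.

Here is how to set it up.

1. Replace PEI with One-step DNA Transfecter or X-tremeGENE 9. This matters more than anything else, because both deliver short single strands to these cells without depressing HBsAg.

2. Order two non-targeting oligos, a 30-mer and a 36-mer, both single-stranded and unmodified like your candidates.

3. Plate parallel wells for carrier alone, carrier with each non-targeting oligo and carrier with each candidate. Give each control the same dose and DNA-to-carrier ratio as the candidates it serves.

4. Collect the medium at 48 hours and look at the controls first. If a non-targeting complex reads below carrier alone, part of your readout is independent of sequence.

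5. Divide each candidate's HBsAg by that of the non-targeting oligo of the same length. Subtract the result from one to get the fractional knockdown.

If changing reagent is impossible, use this layout with PEI and expect the non-targeting wells to lose about half their signal in step 4. Try those wells first as the baseline in step 5, bearing in mind that this is not a proven way to recover the true knockdown. Diluting the oligos may not help, since suppression can be nearly flat across doses at these lengths.

Good viability and unchanged e antigen cannot vouch for a candidate either, as the non-targeting complexes spare both in HepAD38 cells. Give your GFP wells to the two new controls and run the screen with one of the other carriers.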